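A damaged malaria parasite inside a cultured liver cell still gets counted until it is cleared away. At drug doses that harm the host, counts often climb again, possibly because clearance needs a healthy cell. A good drug can then look useless.

Now take prostate cancer cells, counted by their conversion of resazurin into a fluorescent product. In hormone-starved monolayers, anti-androgens can brighten the signal without adding cells, probably because each cell converts more dye. In both assays, the drug may be disturbing a step between the event and the number recorded.

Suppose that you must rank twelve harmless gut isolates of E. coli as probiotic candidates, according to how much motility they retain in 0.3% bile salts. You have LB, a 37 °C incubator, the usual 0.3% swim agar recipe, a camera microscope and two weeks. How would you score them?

If you choose plates, your intervening step, like clearance or dye conversion, is travel through a gel. Bile salts can soften that gel, even at 0.1%, which probably widens halos by an unknown amount. An isolate that slows down could seem unaffected and make your shortlist.

You can avoid this by growing cells to mid-log phase with and without bile, washing gently, and immediately inoculating bile-free plates. Measure early, and remember that a response may vanish once the bile is gone. Since you care about performance during exposure, base the ranking on films of cells kept in broth, comparing each isolate's speed and motile fraction with and without bile.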